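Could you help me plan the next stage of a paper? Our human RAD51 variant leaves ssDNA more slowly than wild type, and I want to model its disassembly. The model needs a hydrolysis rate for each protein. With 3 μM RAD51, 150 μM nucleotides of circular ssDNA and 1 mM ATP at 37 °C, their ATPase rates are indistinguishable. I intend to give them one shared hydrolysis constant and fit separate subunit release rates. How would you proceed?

Most people would fix the shared constant and start fitting. However, your rates come from 50 nucleotides per protomer. Wild-type ATPase activity is highest near 3 and falls with additional DNA, while a variant may lose proportionally less. A nearly twofold hydrolysis defect could be hidden, and your model would wrongly assign its effect to release. Establish the inputs first.

1. Keep each protein at 3 μM and ATP at 1 mM. Measure initial rates at 0, 3, 6, 9, 12, 18, 30 and 90 μM nucleotides. This is the decisive experiment. Expect the wild-type maximum around 9 μM, but locate it in your buffer, since the evidence for masking covers few conditions.

2. Overlay the absolute rates, including those without DNA. Fold stimulation alone would confuse raised basal activity with a reduced maximum.

3. Compare the maxima. If the variant's is lower at the same ratio and further DNA does not restore it, weak binding is an unlikely explanation. If it lies at higher DNA, recheck the protein concentrations, measure binding independently and publish the full curves. Your model may then need different binding or assembly terms.

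4. At a common optimum, vary ATP from 5 μM to 1 mM in triplicate. Fit v = kcat[E][ATP]/(Km + [ATP]), using [E] = 3 μM. Km can differ severalfold without showing at saturating ATP.

5. Calculate each protein's turnover at the ATP concentration of your disassembly experiment. Use these values as steady-state constraints, remembering that kcat describes the whole cycle. If disassembly was measured at a different DNA ratio, consult that part of the titration as well.

6. Fit the release rates, sharing a hydrolysis constant only if the new measurements support it.

Finally, assay strand exchange before making any claim about recombination, since a slower ATPase may still perform it well.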